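**Choosing a confirmation test**

A fission yeast geneticist would naturally assume that matched laboratory stocks differ only where intended. Yet a gene that favours its own inheritance by poisoning spores can look inactive because a related gene in the stock has become an antidote, probably by copying part of its sequence.

Users of the yeast X-33 similarly trust its wild-type label. It actually has a faulty enzyme for making histidine, so measurements without that nutrient understate how fast the species grows. In both cases, the stock makes a real capacity look feeble.

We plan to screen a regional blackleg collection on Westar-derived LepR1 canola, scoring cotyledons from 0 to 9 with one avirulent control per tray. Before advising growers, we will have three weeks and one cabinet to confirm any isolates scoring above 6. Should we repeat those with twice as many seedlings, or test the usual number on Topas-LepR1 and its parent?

Here the capacity is resistance, and the stock is the Westar-derived line. It lets some avirulent isolates reach 7–8, although they score 3–4 against the same gene in Topas. More seedlings would only make the false virulence more convincing, and the control may pass because the effect differs among isolates.

The mechanism is unknown, so we have no suppressor to delete or nutrient to supply. Take the second option and change the background.

1. Check verified Topas-LepR1 seed with several avirulent isolates and a virulent one.
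2. Test each candidate on eight seedlings per line, scoring at 10 and 14 days.
3. Repeat unless plain Topas exceeds about 8 by day 14.
4. Report clear resistance as avirulence, disease approaching the parent's as virulence, and candidates awaiting retest as undetermined.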